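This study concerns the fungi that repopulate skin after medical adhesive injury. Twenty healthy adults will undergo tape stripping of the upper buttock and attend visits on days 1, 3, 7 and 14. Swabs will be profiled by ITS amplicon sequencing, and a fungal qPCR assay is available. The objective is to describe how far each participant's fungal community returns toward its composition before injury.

**Rationale.** Reference depth will be set independently of injury depth. At this site, bacterial DNA falls below detection by roughly 15 strips, while 10 usually leave enough to sequence. If fungi are depleted similarly, a reference taken from the new wound would largely represent contamination and inflate later distances. A surface reference alone could miss regrowth resembling deeper layers.

**Calibration.** The bacterial evidence is limited and inconsistent across laboratories, and it may not apply to fungi. Staff must therefore measure fungal load after 0, 5, 10 and 15 strips with the study tape and pressure. The greatest depth reliably exceeding blanks will define the deep reference, and the counts below will be revised accordingly. If no stripped level qualifies, no deep comparison will be made.

**Baselines.** On day 0, three patches of approximately 2 cm² on one buttock will receive 0, 5 and 10 strips respectively. Each will be sampled immediately and only once, with about 50 firm passes of a premoistened swab. Using distinct patches guards against depletion and carryover between layers.

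**Injury and follow-up.** Four unswabbed patches on the opposite buttock will each receive 15 strips on day 0. Every visit will sample one unused wound patch and one intact control patch.

**Quality control.** Air-exposed swabs will accompany samples through extraction and sequencing. Baselines that do not exceed these blanks will not serve as references. Any pre-amplification will be tested for compositional bias.

**Analysis.** Each follow-up will be compared with the same participant's surface and deep baselines, and both trajectories will be presented. Bray-Curtis dissimilarity will replace the weighted UniFrac used for bacteria, because ITS aligns poorly across distant fungi. Control patches will provide an estimate of natural variation.

**Interpretation.** Similarity to the deep reference will not establish that those fungi are the true residents. Restoration of the surface community may require more than 14 days.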